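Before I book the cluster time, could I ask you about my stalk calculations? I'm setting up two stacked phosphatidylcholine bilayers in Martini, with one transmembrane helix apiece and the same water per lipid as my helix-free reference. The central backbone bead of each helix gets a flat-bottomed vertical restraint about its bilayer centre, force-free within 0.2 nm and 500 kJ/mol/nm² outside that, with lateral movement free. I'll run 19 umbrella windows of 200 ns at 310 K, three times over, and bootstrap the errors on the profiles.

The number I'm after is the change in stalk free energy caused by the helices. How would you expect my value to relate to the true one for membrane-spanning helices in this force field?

The part I'd think about is whether the restraint blocks a vertical shift that helps the stalk form. A membrane-spanning helix is already held near the bilayer centre by its hydrophobic length and polar ends, with fluctuations of roughly a couple of ångströms. Your restraint acts on one bead, so tilting, lateral movement and local lipid deformation remain available. Its walls are also fairly soft, costing 2.5 kJ/mol, about one kT, at a total displacement of 0.3 nm.

Only the difference in restraint cost between the flat and stalk states enters your answer. If the stalk favoured a shift of 0.1–0.2 nm, I'd roughly estimate a bias of under 1 kJ/mol per helix, tending to understate stabilisation. A substantial error would require the helix to move half a nanometre or more, which is unlikely while it remains properly membrane-spanning. The restraint energies in your flat and stalk windows will show this without extra runs.

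I'd expect your value to match the true helix effect for this force field, hydration and helix concentration to within sampling error, probably a few kJ/mol. The restraint width should matter little, so I'd book the time as planned.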